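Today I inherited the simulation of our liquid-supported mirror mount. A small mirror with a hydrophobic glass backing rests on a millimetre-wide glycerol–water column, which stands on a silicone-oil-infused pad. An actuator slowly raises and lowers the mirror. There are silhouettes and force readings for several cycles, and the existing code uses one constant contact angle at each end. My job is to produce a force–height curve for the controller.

The constant angle is reasonable for the pad, whose texture holds a continuous film. The backing worries me. Oil creeping up the column may only partly wet it and collect in a ridge that grips the contact line. With the pad doing the sliding, the backing's radius would barely change while its angle sweeps around double the dry span. Dry advancing and receding limits would miss that too, because the plateaus disappear.

So I'll first extract both angles and both radii at every height, separating ascent from descent. I'll check transfer with dye and see whether oil contact widens a sessile drop's angle range on the backing.

If it does, the code gets a small ridge at each plate, obeying γ cos θ = γog cos θog − γod cos θod. Here γ is the cloaked tension from a pendant drop, θ is the measured apparent angle, and og and od mean oil–gas and oil–drop. I'll estimate θog and solve for θod at each height, measuring both through the oil. Zeroing both would assume complete lubrication.

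The ridge explanation is indirect and my angles are inputs, so the force readings must provide the test.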